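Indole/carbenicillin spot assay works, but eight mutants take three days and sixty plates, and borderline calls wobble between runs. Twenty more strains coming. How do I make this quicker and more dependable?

I'd stay on agar, since it works, but put many strains on each plate and replace yes/no calls with a number. Borderline calls usually wobble because the drug dose sits on the steep part of the killing curve, where small differences in inoculum or plates matter.

- Run one pilot with the parent, a clear mutant and a borderline one, using roughly 1.5-fold carbenicillin steps. Pick three concentrations spanning the range where indole helps.
- Grow strains in a deep-well block, match growth phase and OD, and make six tenfold dilutions in a 96-well plate.
- Spot 3 to 5 µl by multichannel onto rectangular plates. Each holds 16 dilution series, enough for 14 mutants and the parent twice. Three doses plus no drug, each with and without indole, covers all 28 mutants in 16 plates.
- Pour measured volumes from one batch of agar at about 50 °C, mixing fresh carbenicillin and indole in the bottle and matching solvent in the controls. Dry plates for a fixed time, and bag each indole concentration separately because it is volatile.
- Photograph at a fixed time. Calculate survival relative to the matching drug-free plate, then the log gain with indole, and compare that with the parent on the same plates.

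Do three runs from independent cultures, setting your cutoff beforehand from the parent's variation. Runs can overlap on consecutive days, so the first pass should fit in about a week. Retest only the ambiguous and unprotected strains, with finer drug steps and proper colony counts. Mutants with a different baseline MIC need their own dose range, or they may falsely appear unresponsive.

A mutation can also shift the protective indole dose up or down, so before calling a gene required, try 0, 0.1, 0.25, 0.5 and 1 mM, with and without drug. If still unprotected, add 0.05 mM and, if tolerated, 2 mM. Such shifts are known mainly in Pseudomonas with ampicillin and may not occur in your strains.

If you have a plate reader and expect more strains, broth MICs with and without indole scale better, but they can miss protection that is clear on agar, so first check that they reproduce your eight known results. Gradient plates are handy for rough ranking, though poor for borderline calls.

Freeze the strains as a master plate in the spotting layout, which saves setup time and prevents mix-ups.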